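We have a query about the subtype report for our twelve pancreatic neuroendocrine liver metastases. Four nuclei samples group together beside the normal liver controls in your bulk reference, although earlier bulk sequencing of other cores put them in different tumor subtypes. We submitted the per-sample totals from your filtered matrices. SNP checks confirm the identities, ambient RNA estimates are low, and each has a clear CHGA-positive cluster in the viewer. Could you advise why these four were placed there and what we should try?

The likeliest cause is hepatocyte nuclei in those four samples. Filtered matrices contain every nucleus that passed QC, so the totals include any adjacent liver captured in the core. Hepatocytes are RNA-rich and can dominate the profile despite a clear CHGA-positive cluster. Neither SNP checks nor ambient estimates would flag this, because these are intact nuclei from the same patient.

To check, look for a separate cluster expressing ALB, APOB, CPS1 and CYP3A4, and compare its share of total UMIs across all twelve samples. I would expect these four to rank highest.

Then sum raw counts from tumor nuclei only, identified by CHGA, CHGB, SYP and PTPRN2, with inferred copy number as support. Although the reference is whole tissue, pooling all nuclei does not reliably recreate it, because cell types differ in recovery and RNA content. Remove tumor-hepatocyte doublets, aim for at least a few hundred nuclei per sample, and resubmit all twelve processed the same way. Tumor-only profiles may not match better in every tumor type, so check both versions against your earlier bulk calls.

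If the four still sit beside liver, look for hepatocyte transcripts within the tumor cluster and, if present, correct with SoupX or CellBender. If they leave the liver group but score weakly, nuclear versus bulk differences may be responsible, so try rank correlation on subtype signature genes. Subtypes defined mainly by stromal or immune genes may score better with only hepatocytes and cholangiocytes removed.

Please treat the four current calls as uninterpretable, and use the earlier bulk calls wherever too few tumor nuclei remain.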